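Skim the two-photon microscopy literature and you might decide that bleaching always climbs at least with the cube of laser power. For the DNA stain DAPI, fixed and excited near 590 nm, it climbs no faster than the square. Nobody knows why.

Immunologists can be too gloomy as well. HIV antibodies delivered to macaques by gene therapy are often rejected within weeks, possibly because they are heavily mutated, yet a partly mouse antibody can work for months. In both fields, one group's peculiarities pass for a law.

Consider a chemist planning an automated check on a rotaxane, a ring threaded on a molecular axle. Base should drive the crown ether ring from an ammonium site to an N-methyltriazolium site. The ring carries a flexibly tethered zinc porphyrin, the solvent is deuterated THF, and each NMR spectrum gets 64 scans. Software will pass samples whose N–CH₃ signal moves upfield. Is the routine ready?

Its pass mark was set on other compounds, so it rewards resemblance to them. Plain rings supply the rule here, as other dyes and HIV antibodies did above. But a porphyrin strongly alters the magnetic field nearby, and this routine would fail working samples.

In these molecules, base moves the methyl about 0.6 ppm downfield. The probable reason is that the protonated form folds tightly, letting the porphyrin shield the vacant site until shuttling pulls them apart. The chemist should reverse the methyl expectation, and base the pass on changes near +1.5 ppm for the triazolium C–H and −1.2 ppm for the CH₂ groups beside the ammonium.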